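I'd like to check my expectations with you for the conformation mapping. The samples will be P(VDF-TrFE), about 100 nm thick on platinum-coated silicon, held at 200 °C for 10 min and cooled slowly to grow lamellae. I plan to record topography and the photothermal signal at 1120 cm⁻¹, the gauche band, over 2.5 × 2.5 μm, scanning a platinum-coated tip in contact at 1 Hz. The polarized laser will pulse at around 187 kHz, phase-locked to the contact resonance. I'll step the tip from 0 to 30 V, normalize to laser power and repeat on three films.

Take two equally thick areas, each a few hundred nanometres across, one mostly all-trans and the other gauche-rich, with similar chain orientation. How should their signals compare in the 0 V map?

Let's start with what the tip senses. Each pulse deposits heat in proportion to local absorption, the film expands, and that expansion drives the contact resonance. With thickness and chain orientation matched, we have the same amount of polymer and similar coupling to the polarized field in both areas. What differs is the number of gauche sequences absorbing at 1120 cm⁻¹.

We should ask whether mechanics could supply the contrast instead. A gauche-rich region may have a different stiffness, which shifts the resonance and would distort a fixed-frequency map. Our phase lock follows that shift. It doesn't remove differences in damping or thermal expansion, but to reverse the ordering, these would have to favour the trans area by more than the absorption ratio. For two regions of the same polymer with substantially different conformations, we would expect a smaller effect, and a more disordered gauche-rich region will probably expand more anyway. Random noise also won't produce coherent patches that persist between trace and retrace.

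Next, could heat spreading blur the areas together? With a rough diffusivity of 10⁻⁷ m²/s, we get a diffusion length of about 400 nm at 187 kHz in bulk polymer, which sounds troublesome. But our film is only 100 nm thick and sits on an excellent heat sink. It cools in roughly 100 ns, compared with about 5 µs between pulses, and lateral spreading is limited to around the film thickness. We should get softened edges with distinct centres.

So at 0 V we expect the gauche-rich area to be brighter and the mostly all-trans area dimmer. The trans area won't fall to zero, because it retains some gauche segments and overlapping absorption, and we shouldn't read the brightness ratio as an exact ratio of gauche fractions. Compare the centres of the areas, and take this map before applying any bias, since poling can leave lasting conformational changes.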